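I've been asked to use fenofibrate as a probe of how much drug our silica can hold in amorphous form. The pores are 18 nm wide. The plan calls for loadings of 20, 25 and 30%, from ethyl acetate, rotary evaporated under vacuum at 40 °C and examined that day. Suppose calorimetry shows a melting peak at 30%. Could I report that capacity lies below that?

I would be reading a limit of the material from a single way of preparing it. Yet a solute can crystallize while there is still room in a carrier, probably because a cool solution saturates before adsorption has finished. My peak could therefore reflect the 40 °C evaporation, and I would understate the silica's capacity.

So no, I must settle temperature before judging loading. I'll make the series by boiling off the ethyl acetate at 77 °C, vented, and apply vacuum only after the visible liquid is gone, for 30 minutes below 10 mbar. Prepared that way, 30% should be essentially amorphous, so I'll add 35 and 40% to bracket the limit. I'll use diffraction alongside calorimetry and repeat both after storage, since a loading that starts amorphous may not stay so.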